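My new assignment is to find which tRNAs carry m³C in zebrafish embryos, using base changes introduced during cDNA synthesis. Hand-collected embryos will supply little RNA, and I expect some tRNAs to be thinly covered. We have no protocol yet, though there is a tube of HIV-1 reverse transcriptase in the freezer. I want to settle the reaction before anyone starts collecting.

With thin coverage, I can't afford cDNAs that end before they record a mismatch. That argues against the freezer tube, because ProtoScript II stops less on synthetic m³C RNA, at least in one sequence context. It also detects nearly every established site in human tRNA. Fish tRNA goes beyond that, so I want a synthetic m³C spike-in in every sample, and I'll inspect serine and threonine position 32 first.

After 3′ adapter ligation, two-thirds of my RNA will get AlkB D135S at 25 °C for two hours, leaving a third for untreated replicates. I'll copy everything for an hour at 42 °C using ProtoScript II, its own buffer, 1 mM dNTPs, 10 mM DTT and RNase inhibitor, then ligate the cDNA adapter.

My provisional filter is 20 reads, 20% non-C calls, and a rate at least halved by AlkB. Background and replicate agreement will set the final values, and unfamiliar sites will need independent confirmation. I'll build the protocol around ProtoScript II and leave the HIV enzyme in the freezer.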